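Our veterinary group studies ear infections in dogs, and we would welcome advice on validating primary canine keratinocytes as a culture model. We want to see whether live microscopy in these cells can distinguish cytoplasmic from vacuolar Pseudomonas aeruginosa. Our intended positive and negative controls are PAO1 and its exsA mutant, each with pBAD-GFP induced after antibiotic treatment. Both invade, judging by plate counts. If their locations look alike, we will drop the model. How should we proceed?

You could discard a good model because the label weakened your positive control. Arabinose induction of that plasmid can curb type III secretion and leave fewer PAO1 spreading in the cytoplasm, while the negative control remains vacuolar as usual.

Build the positive control with a type III secretion promoter driving GFP in place of pBAD-GFP. Leave the mutant as it is, because that promoter needs ExsA.

Inoculate at a multiplicity of 10. After 3 hours, feed with medium containing propidium iodide and 200 µg/mL amikacin. Supply L-arabinose at 1% to the mutant alone at 3.5 to 3.75 hours. Collect hourly images between 4 and 20 hours. Among invaded keratinocytes excluding the dye, calculate the fraction showing cytoplasmic spread, without comparing brightness.

The evidence is limited to one bacterial background and construct, and the effect's size may differ in canine cells. Include induced PAO1 in your pilot to measure it. Finally, the reporter overlooks bacteria with secretion switched off, so add inside/outside antibody staining of fixed wells if you need complete vacuolar counts.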